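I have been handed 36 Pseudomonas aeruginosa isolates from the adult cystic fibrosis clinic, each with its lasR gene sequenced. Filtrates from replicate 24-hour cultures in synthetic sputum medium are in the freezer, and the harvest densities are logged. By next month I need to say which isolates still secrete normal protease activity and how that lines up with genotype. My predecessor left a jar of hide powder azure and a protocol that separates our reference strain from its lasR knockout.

The substrate is my biggest decision. Hide powder can stay high in a clinical lasR mutant even when the reference pair behaves, so the inherited protocol could have me calling deficient isolates intact. I will use casein, which reports several LasR-regulated enzymes, together with elastin, which mainly reports LasB.

I'll thaw filtrates once and dilute them to one OD600 equivalent. For casein, I'll put 30 µL on a 6 mm disk on skim milk agar, incubate for 16 hours at 37°C, and subtract 6 mm from the clearing diameter. For elastin, I'll shake 100 µL with 10 mg Elastin-Congo Red in 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C, then spin and read blank-corrected A495.

I need sterile medium, heated filtrate, wild-type dilutions for calibration, and parent and mutant pairs. The evidence on substrates is thin, so some pairs should be clinical. With isolate genotypes hidden, I'll set cutoffs between proficient and deficient controls. Both high means intact, and both low means reduced, whatever hide powder says. I'll repeat borderline or split results and report lasting splits by substrate.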